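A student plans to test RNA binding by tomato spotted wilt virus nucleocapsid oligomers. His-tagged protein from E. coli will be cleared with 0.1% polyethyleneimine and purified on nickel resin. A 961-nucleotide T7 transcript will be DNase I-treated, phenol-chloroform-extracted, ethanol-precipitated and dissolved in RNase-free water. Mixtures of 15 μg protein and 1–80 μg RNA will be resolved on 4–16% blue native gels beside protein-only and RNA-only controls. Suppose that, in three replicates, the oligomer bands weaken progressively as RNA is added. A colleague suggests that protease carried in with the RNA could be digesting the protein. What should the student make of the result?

Each lane starts with the same 15 μg of protein, so whatever leaves the oligomer bands must have been degraded, precipitated or moved elsewhere.

For digestion, a protease would have to arrive with the RNA. It could come from the polymerase or DNase, but phenol-chloroform denatures proteins and leaves them in the organic phase and interface. Enough would have to survive that and ethanol precipitation to digest micrograms of protein in each replicate, which is very unlikely.

Residual polyethyleneimine could instead precipitate the RNA and drag protein with it. However, most leaves in the clearing pellet or the nickel flow-through and washes, so the remaining traces are unlikely to explain the loss.

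That leaves movement into complexes. The transcript is about 310 kDa, and each bound subunit adds roughly 30 kDa, so a few dozen take it beyond a megadalton. You have about 0.5 nmol of protein, and your titration supplies roughly 6 to 500 nucleotides per subunit, enough to capture progressively more of it. Complexes of varying occupancy will spread into a faint smear or remain in the well, where they can be lost during staining. A sharp shifted band need not appear.

I would read the fading as RNA binding that recruits the oligomers into larger complexes, though it does not establish sequence specificity. Look for material near the wells, and compare with the RNA-only lane using an RNA stain. To answer your colleague, run the whole mixtures on SDS-PAGE, where I expect an equally strong, intact protein band at every RNA dose.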